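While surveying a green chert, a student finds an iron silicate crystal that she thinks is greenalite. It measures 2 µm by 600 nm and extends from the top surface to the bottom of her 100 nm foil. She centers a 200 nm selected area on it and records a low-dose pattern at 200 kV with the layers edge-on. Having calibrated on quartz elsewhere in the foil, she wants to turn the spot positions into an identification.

A diffraction pattern is built from whatever crystals lie along the selected beam path. When a nanocrystal is buried in quartz, that path includes two lattices, which give their own reflections plus combinations at g(mineral) ± g(quartz), where g is a reciprocal lattice vector. In that case, one lets the 200–300 kV beam amorphize the more sensitive quartz before recording.

Here the crystal occupies the full foil thickness and extends well beyond the selected area. The electrons meet no quartz, so neither quartz reflections nor those combinations can arise. Extra irradiation would only risk damage, and she should index the low-dose pattern she has.

Planes separated by d produce a spot at |g| = 1/d, so she measures each distance from the central beam and takes its reciprocal. Greenalite's 7.2 Å basal planes give a row at intervals of about 1.39 nm⁻¹. Its roughly 23 Å superlattice gives spots about 0.43 nm⁻¹ apart. She needs both, since other layer silicates have the same basal repeat. If the finer spacing is missing, she should check the camera length and try another edge-on orientation. Angles and X-ray spectroscopy complete the identification.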